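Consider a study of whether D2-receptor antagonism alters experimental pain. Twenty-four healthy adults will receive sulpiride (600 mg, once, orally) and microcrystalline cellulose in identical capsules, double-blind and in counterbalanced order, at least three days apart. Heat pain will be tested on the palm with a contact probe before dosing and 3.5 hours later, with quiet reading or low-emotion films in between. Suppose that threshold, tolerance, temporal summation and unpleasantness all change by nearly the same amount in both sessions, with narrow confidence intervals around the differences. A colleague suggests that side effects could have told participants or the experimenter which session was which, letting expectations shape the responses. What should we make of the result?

Let's start with what we measure: people's judgements of heat, which respond to both nociception and expectation. If sulpiride did nothing, habituation or sensitisation would move both sessions equally, just as we see.

Could unblinding hide a real effect? We would need enough people to recognise the drug, expect it to push pain opposite to its true action, and cancel that action almost exactly on all four measures. A single 600 mg dose usually produces few noticeable effects, and mild drowsiness gives no obvious cue about how pain should change. Expectation more readily creates a difference than erases one so neatly, so we can regard this as unlikely.

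Could we instead have tested before the drug acted? Sulpiride enters the brain slowly, but 3.5 hours is around its plasma peak, and this dose should give meaningful, though partial, D2 blockade. That limits the breadth of our claim without emptying it.

We should accept an informative null: a single 600 mg dose has no appreciable effect on these heat-pain measures in healthy adults at this time, within the bounds of the confidence intervals. Possible unblinding doesn't overturn that, although we cannot extend it to stronger blockade or clinical pain.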